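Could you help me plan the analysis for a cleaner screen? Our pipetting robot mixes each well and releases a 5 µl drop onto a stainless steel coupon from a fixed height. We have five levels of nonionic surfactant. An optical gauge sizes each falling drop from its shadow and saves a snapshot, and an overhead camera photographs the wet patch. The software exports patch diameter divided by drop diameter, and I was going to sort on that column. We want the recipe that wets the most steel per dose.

Sort on wetted area. Pipetting surfactant solutions can trap air, often more of it at higher concentrations, and a shadow gauge counts that air as part of the drop. For the same patch, a drop that is one-quarter air scores about 9% too low on your exported ratio, and one that is half air scores about 21% too low. Your best cleaner could lose, however repeatable the robot is.

1. Keep liquid volume and release height the same for all recipes, since the effect of surfactant depends on drop size and speed.
2. Calculate the diameter of the liquid alone, Dₗ = (6V/π)^(1/3). For 5 µl, this is 2.12 mm.
3. Run surfactant-free blanks and look through the snapshots for bubbles. Flag drops whose gauge diameter D₀ exceeds Dₗ by more than the scatter of the blanks. Their estimated air fraction is 1 − (Dₗ/D₀)³. If oversized drops look clear, weigh a batch to check what the robot delivers.
4. Measure area A in the overhead photographs at one fixed time after the patches settle. If a photograph is missing, multiply the ratio by that drop's own D₀ to recover the patch diameter D, then approximate A as πD²/4. Multiplying by 2.12 mm would keep the error.
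5. Rank by mean A. Should you need a dimensionless score, use √(4A/π)/Dₗ.
6. Plot D₀, bubble frequency, A and the exported ratio against concentration. A rising D₀ beside a falling ratio points to the denominator.
7. Rank again using only bubble-free drops, because bubbly ones can burst as films and wet extra steel.
8. Report the area gained at each increase in surfactant, as the last increase may buy little.

The geometry holds on any surface, but the evidence for bubbles is qualitative and comes from one surfactant pipetted onto leaves. Your snapshots will help show whether this robot produces them.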